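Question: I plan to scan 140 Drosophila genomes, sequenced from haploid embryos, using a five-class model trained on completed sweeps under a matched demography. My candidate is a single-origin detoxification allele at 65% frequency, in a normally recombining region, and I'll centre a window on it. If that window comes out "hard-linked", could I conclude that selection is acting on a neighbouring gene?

Best answer: Phasing errors are the usual objection, but haploid embryos remove that problem. The difficulty is that your candidate may be in a state missing from the model's categories, and unlisted forms tend to get filed as something else. Microscopists taught to find whole scabies mites can similarly write off severed legs as debris.

An unfinished sweep is your unlisted form, so you might wrongly clear the selected gene. In mosquito simulations, centred partial hard sweeps are mostly called linked and rarely soft, probably because they resemble the shoulders of finished ones.

Evidence across labs is mixed, and for your flies this is only a suspicion. Simulate centred sweeps at 65% and count the linked calls. If they're common, add partial hard, partial soft and both linked counterparts, using about 2,000 simulations each across frequencies of 0.20–0.99. Before interpreting your window, confirm on held-out data that most partial hard sweeps are recovered and the original classes hold up.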